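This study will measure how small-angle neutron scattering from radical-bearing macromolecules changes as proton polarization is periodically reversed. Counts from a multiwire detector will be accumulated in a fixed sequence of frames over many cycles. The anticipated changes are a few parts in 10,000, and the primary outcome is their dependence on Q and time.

We will also record matched solvent with identical microwave cycling, trigger, framing, geometry and beamstop, to comparable precision. On a common scale, each run's cycle mean will be removed, giving Z = I − ⟨I⟩, and we will analyse Z(sample) − Z(blank).

Mean removal alone leaves any detector modulation synchronized with the frames. This can rival the signal, spreading from leaked beam along the wires into low Q. Because it also imitates changing transmission, frames will not be normalized by a beam spot. Blank subtraction will be omitted only if the blank's modulation proves negligible.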